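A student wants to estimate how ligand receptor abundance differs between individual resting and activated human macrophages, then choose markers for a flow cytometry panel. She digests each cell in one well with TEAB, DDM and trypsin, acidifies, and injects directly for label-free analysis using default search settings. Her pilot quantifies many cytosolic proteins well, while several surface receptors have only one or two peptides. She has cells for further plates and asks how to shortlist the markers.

**1. Why is ranking the pilot's fold changes premature?**

Receptor extracellular domains often contain many disulfides. Without reduction, linked or oxidized cysteine peptides go unrecognized, so useful markers may be too poorly measured to make her shortlist.

**2. What should she change?**

Above all, she should put fresh DTT in the digestion mix. Prompt acidification then preserves the thiols, so no alkylating agent is needed. A reasonable first recipe is 1 µL per cell of 1 mM DTT, 100 mM TEAB at pH 8.5, just 0.01% DDM, and 3 ng/µL trypsin paired with 1.5 ng/µL Lys-C to limit missed cleavages. After two sealed hours at 50 °C, she adds 3 µL of 0.5% TFA, reaching about pH 2, and injects from a cold plate. She must also deselect fixed carbamidomethylation, which assigns these peptides the wrong mass.

**3. What should she verify before ranking again?**

Because the benefit is inconsistent between laboratories, she needs DTT-free controls of matching cell size on the same plate. With injections randomized and no match-between-runs or multi-cell references, she should confirm that cysteine precursors and receptor coverage increase without total identifications falling.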